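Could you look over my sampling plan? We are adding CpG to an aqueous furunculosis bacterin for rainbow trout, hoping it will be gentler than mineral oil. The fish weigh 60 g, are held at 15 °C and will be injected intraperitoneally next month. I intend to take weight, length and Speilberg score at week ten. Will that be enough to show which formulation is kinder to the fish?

Your plan could flatter the CpG vaccine. Trout can carry pigment without adhesions, even after antigen alone, and Speilberg ignores pigment below grade 5.

The most useful change is to rate pigmentation and adhesions independently, from 0 to 3 for none, single, moderate and extensive. Look especially at the fat below the needle's entry point.

Add a week-three sampling, since early swelling may be gone by week ten, and add uninjected, buffer and antigen-only groups beside your oil benchmark. Check for distension before cutting, then record fluid apart from leftover vaccine. A CpG formulation can leave a belly full of fluid while every score stays low, and that weight inflates the condition factor.

Preserve the injection site with its fat, anterior kidney, spleen, liver and heart regardless of appearance. Request hematoxylin and eosin, plus martius scarlet blue for fibrin, and read them against same-day controls.

Analyze scores within each date by Kruskal–Wallis and Dunn's tests, and give affected/examined counts. The timing rests on little evidence, so watch for swelling between samplings.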